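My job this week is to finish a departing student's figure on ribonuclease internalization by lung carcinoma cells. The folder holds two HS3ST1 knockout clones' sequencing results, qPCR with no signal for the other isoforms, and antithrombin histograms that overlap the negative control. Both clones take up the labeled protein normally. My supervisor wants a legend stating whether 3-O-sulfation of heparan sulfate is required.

A quick legend saying "not required" would dismiss structures these clones may still have. Antithrombin detects only particular motifs, and silent qPCR wells cannot certify what is on the chains. Well over half of the 3-O-sulfated material could persist. There is little evidence on how that varies among lines, so I should measure ours.

I will protease-digest about four million cells per genotype, spike in a carbon-13 recovery standard, purify by anion exchange and desalt. Next come labeled 3-O-sulfated standards spanning several motifs, heparin lyases I and II, and then labeled disaccharide standards. After 2-aminoacridone tagging, the LC-MS/MS run must cover tetrasaccharides along with disaccharides, because many of the relevant sites resist complete digestion. Each amount equals the native-to-standard area ratio times the amount spiked. I will compare individual species and totals, checking recovery and sulfation at the other positions too.

For now, the legend can say that internalization persists without HS3ST1-dependent, antithrombin-binding heparan sulfate, and that we have not tested other 3-O-sulfated motifs.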